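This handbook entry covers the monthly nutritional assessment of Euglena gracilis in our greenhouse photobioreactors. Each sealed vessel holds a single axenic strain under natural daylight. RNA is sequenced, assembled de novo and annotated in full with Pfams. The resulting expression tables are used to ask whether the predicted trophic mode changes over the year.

1. Note the sample's origin. Mixed communities require species binning, where an incomplete reference can hide expressed genes and reverse predictions. These vessels contain one strain, so there is no binning to repeat against another database.
2. Build each profile from the whole assembly, since it all belongs to Euglena.
3. Apply the model's completeness rule, because sparse profiles are unreliable.
4. Select its features, enter zeros for absent ones and use its training scaler, so that inputs match what it learned.
5. Classify and compare months as usual.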